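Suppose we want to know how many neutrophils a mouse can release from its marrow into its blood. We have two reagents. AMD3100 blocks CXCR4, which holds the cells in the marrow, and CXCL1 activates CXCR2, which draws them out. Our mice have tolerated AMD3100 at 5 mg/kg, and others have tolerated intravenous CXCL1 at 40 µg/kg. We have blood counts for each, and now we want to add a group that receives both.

You might reach for a single syringe. But given simultaneously, these doses can kill mice rapidly, even wild types. So write this down: AMD3100 first, wait 20 minutes, then intravenous CXCL1. That schedule has been tolerated. Two injections back to back do not count as waiting.

The evidence is thin, comes mainly from irradiated, marrow-reconstituted mice, and is mixed between laboratories. Check the schedule in a few of your own animals, using your intended routes. Agree on humane endpoints first, watch continuously after the second injection, and stop to rethink dose, route and interval if you see distress.

Give the other groups vehicle on the same timetable, and decide which injection is time zero. Sample before dosing and at one, two and three hours. Divide each absolute neutrophil count by that mouse's baseline, and report both numbers.

What should you expect? Either agent gives roughly eightfold, and the staggered pair about 10- to 14-fold. That is roughly additive, so begin by diluting combination samples only about twice as much.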